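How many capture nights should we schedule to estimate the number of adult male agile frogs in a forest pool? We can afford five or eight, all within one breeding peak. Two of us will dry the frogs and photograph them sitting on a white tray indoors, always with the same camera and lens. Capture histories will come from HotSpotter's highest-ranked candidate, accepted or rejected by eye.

Many would worry about equipment differing between nights, but your single camera and lens dispose of that.

What concerns me is that every record passes through a comparison of uneven, foldable surfaces. Their shading and visible area vary between pictures, so matching sometimes fails, and repeating the procedure doesn't average away an error that always runs in one direction.

Here, skin and muscle shadows will compete with pigment, and tucked legs will hide their bars. Whenever the right male ranks second, you will reject the first and create an extra frog. Eight nights could simply give you a tighter interval around an inflated estimate.

Budget first for photographing every male submerged and posed. One of you should rinse him, hold him briefly under shallow, clean water in a plain tub, and gently bring his legs back by the ankles. The other shoots straight down without flash. The water removes most shadows and shine, and the hold displays the same markings each time. Check the ranks of verified recaptures, then let your early recapture rate decide between five nights and eight.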